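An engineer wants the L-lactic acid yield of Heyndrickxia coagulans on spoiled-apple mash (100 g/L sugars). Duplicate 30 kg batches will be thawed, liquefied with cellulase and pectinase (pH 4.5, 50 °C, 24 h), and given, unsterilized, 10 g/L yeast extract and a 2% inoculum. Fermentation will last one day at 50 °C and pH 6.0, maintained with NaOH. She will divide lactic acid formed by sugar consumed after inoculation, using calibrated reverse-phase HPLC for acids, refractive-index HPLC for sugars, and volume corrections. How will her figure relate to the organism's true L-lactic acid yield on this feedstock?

Reverse-phase HPLC does not separate L- from D-lactic acid, and the mash is unsterilized, so her figure is strictly total lactic acid made by whatever grows in the vessel. For that to misrepresent the organism's L-lactic acid yield, either H. coagulans would have to make substantial D-isomer, or the resident microbes would have to take a substantial share of the sugar.

Neither is likely here. H. coagulans is homofermentative and typically makes L-lactic acid of around 99% optical purity. The yeasts, moulds, acetic acid bacteria and most lactic acid bacteria on spoiled apples are mesophiles, and 24 h at 50 °C and pH 4.5 will kill or suppress most of them. Spores and a few heat-tolerant cells may survive, but they start far behind a 2% inoculum growing near its optimum, and they have only a day to catch up. Any lactic acid produced, or sugar lost, during spoilage or liquefaction falls outside her calculation because she counts changes after inoculation. The volume corrections account for dilution by NaOH.

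Her figure should therefore be a good estimate of the true L-lactic acid yield on this feedstock, probably within a few percent. As a rough expectation, it will be 0.8–0.95 g per gram of sugar consumed, against a theoretical 1.0 g/g, with the remainder going mainly to cells and minor by-products.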